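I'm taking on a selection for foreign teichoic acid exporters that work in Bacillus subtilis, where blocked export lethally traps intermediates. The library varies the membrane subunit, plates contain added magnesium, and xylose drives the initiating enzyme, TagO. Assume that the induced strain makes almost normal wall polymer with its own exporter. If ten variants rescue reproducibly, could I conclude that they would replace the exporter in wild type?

I'd be certifying function from an all-or-none outcome in one artificial condition. Such outcomes can be fully triggered by a modest input, hiding whatever is missing. In sea urchins, a short early burst of β-catenin production turns on skeletal genes, so shutting off all later production misleadingly leaves them active.

Here a little export might be enough for a colony while TagO runs on xylose, and I would count too many replacements. Polysaccharide flippase variants selected with induced initiation often fail at native expression. For this exporter that's only a suspicion, but normal-looking yield with the efficient native protein can't dismiss it, since it doesn't measure the load on a weak substitute.

So I'd claim rescue on xylose only. Next I'd leave tagO under its own promoter, add an inducible native exporter elsewhere, and keep that on while placing each variant at the native locus. I'd compare colony numbers and sizes with and without inducer for all ten, then delete the extra exporter from any that pass and confirm teichoic acid in their walls.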